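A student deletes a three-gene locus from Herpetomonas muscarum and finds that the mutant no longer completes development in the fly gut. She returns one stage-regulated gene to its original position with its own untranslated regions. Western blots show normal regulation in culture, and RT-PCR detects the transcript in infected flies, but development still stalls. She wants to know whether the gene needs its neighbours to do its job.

**1. Has she shown that the gene is insufficient?**
No. Trypanosomatids regulate expression largely after transcription, so even this construct could yield no detectable protein in flies. How often that happens is unknown.

**2. What should she measure?**
She should immunostain gut-derived cells beside wild type and an intact whole-locus add-back, comparing morphologically matched stages. Gut-derived deletion cells define background.

**3. How should she interpret the staining?**
If only the whole locus rescues despite comparable, correctly located protein, the gene alone is insufficient. Absent protein leaves sufficiency unresolved, and could be cause or consequence if cells stall before the expressing stage.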